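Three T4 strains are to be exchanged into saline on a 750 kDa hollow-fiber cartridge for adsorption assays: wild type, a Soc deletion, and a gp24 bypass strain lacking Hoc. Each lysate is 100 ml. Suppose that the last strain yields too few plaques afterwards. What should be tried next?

Leakage is the usual suspect, but T4 is far too large to cross an intact membrane of this rating.

Notice instead that a particle missing a supposedly optional part is being put under load. Parts seem optional when tests omit whatever they counteract. A fungal suppressor of plant immunity likewise seems inert until the assay includes the trigger whose effect it blocks.

The decoration protein Hoc matters little for heat or pH tolerance, but it may brace the head against flow. T4 lacking both Hoc and the vertex protein gp24 can lose infectivity in hollow fibers, so another run risks another lysate.

Move this strain to gravity-fed Sepharose 4B in the final buffer, and collect the void-volume peak. Adsorption assays often need no concentration. Return to the cartridge only if pilots beside wild type recover enough total infectious phage, calculated as titer times volume before and after processing.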